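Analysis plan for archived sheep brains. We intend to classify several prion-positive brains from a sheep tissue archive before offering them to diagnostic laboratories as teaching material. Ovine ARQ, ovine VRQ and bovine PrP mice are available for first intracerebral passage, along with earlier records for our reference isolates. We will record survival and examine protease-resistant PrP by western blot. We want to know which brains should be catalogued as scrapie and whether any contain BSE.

Classification will rest on transmission across hosts together with individual blots. Reading an unglycosylated 19K band as BSE and 21K as scrapie would mislabel samples in both directions. Experimental goat BSE gives 21K in a minority of tgShpIX mice, and both goat and sheep BSE give the two types in bank voles. Classical scrapie gives 19K from about three quarters of transmitting isolates in bovine PrP mice and nearly half in VRQ mice.

The transmission profile below identifies experimental goat BSE. Its reliability for sheep material is not established, so we will use it as a starting point and test it on our references before inoculating.

1. We will define efficiency in each line as the fraction of animals positive multiplied by a survival score. Mean survival scores 1.00 below 200 days, 0.83 for 200–299, 0.67 for 300–399, 0.50 for 400–499, 0.33 for 500–599 and 0.17 from 600 onward.
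2. We will score existing BSE and scrapie references, including any from sheep, and repeat with each mean moved up and down by its standard error. We will proceed only if BSE retains a wide VRQ deficit that no scrapie approaches.
3. We will prepare one homogenate per brain and give it to all three lines.
4. We will subtract VRQ efficiency from ARQ efficiency and from bovine PrP efficiency. Two differences of about 0.5 or more point to BSE. A single score step below both, or a large deficit against ARQ alone, also occurs with scrapie.
5. We will blot every positive brain separately. Mostly diglycosylated PrPSc in bovine PrP mice confirms a BSE profile, while much less glycosylated 19K supports scrapie.

Conflicting findings or poor transmission in every line will be recorded as inconclusive. Occasional 21K brains will not exclude BSE. Only samples whose profile and blots both support scrapie will be released under that name.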